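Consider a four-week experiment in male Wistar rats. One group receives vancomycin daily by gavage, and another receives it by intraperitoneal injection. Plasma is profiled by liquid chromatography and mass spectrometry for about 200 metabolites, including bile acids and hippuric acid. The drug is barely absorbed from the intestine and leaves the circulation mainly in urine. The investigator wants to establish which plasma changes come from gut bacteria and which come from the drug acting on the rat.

Subtracting the injected response from the oral response works only if injection leaves the bacteria alone. Poor absorption and renal clearance do not ensure this, because a small share of the dose may still enter the intestine. Expect repeated intraperitoneal vancomycin to lower secondary bile acids and hippuric acid, usually less than gavage does. Subtraction could therefore remove much of the microbial effect being sought.

Test the injected group as follows.

1. Include untreated animals and a vehicle group for each route. Sample on days 7, 14 and 28, at the same hour and after the same fast. Set group sizes from pilot variance, since cholic acid can vary a thousandfold among controls.
2. Measure fecal vancomycin and community composition under both routes. Stable composition is insufficient reassurance, as metabolites can shift without it changing much.
3. Convert each measurement to log10(value / median of concurrent untreated controls). Fit treatment and day as fixed effects and animal as a random effect, and contrast each treatment with its own vehicle.
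4. Cluster the contrast t-values of responsive metabolites by Ward's method. **If the injected group clusters with the oral group and several secondary bile acids fall repeatedly, do not subtract it.** Report each route against its vehicle.
5. Examine kidney injury markers before interpreting hippuric acid, because vancomycin can be nephrotoxic.

Read the markers separately. Hippuric acid tends to fall by either route, and its formation also needs host glycine conjugation, so a fall alone does not prove bacterial disruption. Rising taurine-conjugated primary bile acids indicate gut exposure more selectively, but they may stay level after intraperitoneal vancomycin while secondary bile acids fall.

These expectations rest on limited evidence in male rats, and delivery through bile remains a hypothesis. The fecal assay checks whether drug reaches the gut in your animals.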